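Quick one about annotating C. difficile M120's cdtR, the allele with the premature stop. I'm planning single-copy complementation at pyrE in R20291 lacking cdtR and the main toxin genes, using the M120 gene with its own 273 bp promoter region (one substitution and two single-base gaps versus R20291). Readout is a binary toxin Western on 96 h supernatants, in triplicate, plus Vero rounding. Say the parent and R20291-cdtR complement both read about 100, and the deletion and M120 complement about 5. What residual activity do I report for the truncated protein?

The relevant scale runs from the deletion, at 5, to the functional complement, at 100. The M120 construct therefore restores (5 − 5)/(100 − 5), or 0%, of the CdtR-dependent signal. Full rescue by the R20291 allele shows that a single copy at pyrE is sufficient.

The main alternative is that the three promoter differences prevent transcription, leaving a functional protein unexpressed. They affect about 1% of the 273 bp region, whereas the critical core promoter and ribosome-binding positions occupy only about 20 bases. A direct hit is possible, and a gap could alter promoter spacing, but most such changes have little effect or shift expression by a few fold. Assuming a roughly proportional response, a fully active protein expressed at a third of the normal level would still read about 35. Hiding it within a few units of background would take a drop of roughly twentyfold or more. Against that unlikely event stands a premature stop in a response regulator whose DNA-binding domain lies at the C-terminus, exactly the end that truncation removes. The stop is much the likelier cause.

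Saturation is also worth considering, since toxin accumulates for 96 h and Western signals can plateau. However, compression at the top would make weak activity look larger relative to the parent, and accumulation favours its detection. If the deletion's signal is near the blot's detection floor, that limits resolution to perhaps a few percent without concealing substantial rescue.

Report no detectable residual activity: about 0% after background subtraction, indistinguishable from the deletion, with the detection limit taken from the blots. The reading of 5 is CdtR-independent background. Provided Vero rounding also matches the deletion, annotate M120 cdtR as a loss-of-function allele, noting that it was tested with its native promoter in R20291.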